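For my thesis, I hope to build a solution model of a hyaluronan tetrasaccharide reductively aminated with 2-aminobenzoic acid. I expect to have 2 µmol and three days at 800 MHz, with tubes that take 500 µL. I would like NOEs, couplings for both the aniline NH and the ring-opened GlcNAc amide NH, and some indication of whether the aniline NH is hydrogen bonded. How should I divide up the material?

Make two samples, and put the one for NH couplings at pH 9.4. This matters most. You might expect that much base to wipe out the amide, but at 5 °C it is the best pH for your two linker protons. Working entirely at pH 6 would forfeit that advantage.

Use 0.5 µmol in 500 µL of 95% H2O/5% D2O for this 1 mM sample, and extract the three-bond couplings from its 1D spectrum at 5 °C. Afterward, plot the aniline NH shift at 5, 15, 25 and 37 °C. Expect a shallow slope, which hints at a hydrogen bond to the ortho carboxylate without demonstrating it. Don't rely on reading the amide in the warmer spectra.

Readable NH peaks do not guarantee useful NH NOEs. Put the other 1.5 µmol in 500 µL of 100% D2O, giving 3 mM, and collect NOEs between nonexchangeable protons at pH 6.0 and 5 °C with 700 ms mixing.

Make sure that the nonexchangeable shifts agree between tubes. Then fit the modified end as several conformers, retaining the known geometry for residues whose shifts match unmodified hyaluronan.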